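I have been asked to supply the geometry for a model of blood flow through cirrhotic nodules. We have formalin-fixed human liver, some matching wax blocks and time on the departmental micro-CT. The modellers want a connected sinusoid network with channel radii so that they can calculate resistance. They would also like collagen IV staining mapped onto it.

Everything downstream depends on whether I can follow a sinusoid between slices. A quick block scan could lose faint channels, which the model would treat as blockages.

I'll start with a slim unstained paraffin core, a long acquisition, drift correction and phase retrieval. That can reach cellular detail, but success varies between labs and liver is awkward, so I'll section the same core to see what I missed.

If the channels are untraceable, I'll freeze-dry, because tissue stands out much better against air. My sequence for fixed, unstained pieces will be acetic acid, PBS, ultrapure water, ethanol, snap-freezing and lyophilising to constant mass. After scanning them dry, I can rehydrate and embed for H&E and collagen IV, aligning the slides by their vessels.

The radii worry me most. The layout should largely hold, but only about 30% of the volume may remain, meaning two-thirds of each length. That would badly inflate calculated resistance. Absolute dimensions aren't validated, so I'll measure before and after drying, compare an adjacent conventional control, and label the resistances provisional.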